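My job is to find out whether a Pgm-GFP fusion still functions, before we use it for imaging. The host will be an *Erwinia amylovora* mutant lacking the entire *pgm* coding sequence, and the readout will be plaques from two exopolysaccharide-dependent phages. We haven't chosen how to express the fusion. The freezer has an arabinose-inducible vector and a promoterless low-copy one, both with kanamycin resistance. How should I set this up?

The obvious fear is that a leftover piece of native Pgm could supply activity, but the whole coding sequence is gone.

I'm more interested in what each expression method brings with it. If I compare "on" with "off", any effect of the procedure for getting to "on" is booked to my protein. Gene silencing in fly neurons has this weakness: an RNA hairpin aimed at nothing can still stimulate the energy sensor AMPK, possibly just by setting the silencing machinery to work.

With the inducible vector, my procedure would be to supply sugar to a mutant defective in handling sugar. Plaques might then certify a fusion that GFP had inactivated, and we'd go on to image a dead enzyme.

Arabinose really can make this mutant infectable by some phages without the gene. I wouldn't have guessed it from the pathways, and an exopolysaccharide assay would miss it. So I'll clone the fusion with the native *pgm* promoter into the low-copy vector, and titrate both phages against empty vector, untagged *pgm* and wild type on one medium. If I have to fall back on induction, all four strains go on plates with and without 0.2% arabinose, and the fusion passes only if it beats the empty-vector mutant given the same sugar.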